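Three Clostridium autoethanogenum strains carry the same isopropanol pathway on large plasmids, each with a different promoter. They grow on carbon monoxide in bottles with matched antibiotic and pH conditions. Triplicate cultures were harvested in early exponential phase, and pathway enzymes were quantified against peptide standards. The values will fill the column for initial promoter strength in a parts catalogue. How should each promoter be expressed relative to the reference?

Enzyme abundance E reflects synthesis s, growth dilution μ and degradation k, so dE/dt = s − (μ + k)E. These rates can change as growth ends, and plasmid expression can fade despite selection. Choosing a batch producer therefore favors an early stationary harvest.

This catalogue, however, records initial strength, which later changes cannot affect. During balanced growth, dE/dt is about zero, giving s = (μ + k)E. Keep the exponential samples, check that growth rates are similar, and divide each strain's mean abundance by the reference mean.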